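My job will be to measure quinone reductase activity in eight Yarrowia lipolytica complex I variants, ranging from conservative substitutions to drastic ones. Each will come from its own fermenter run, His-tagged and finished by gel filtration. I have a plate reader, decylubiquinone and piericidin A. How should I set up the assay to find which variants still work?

My first thought is to watch NADH disappear, but that records every reaction using it. A measurement that sweeps in its surroundings has a false floor, and small values are mostly floor. Calipers on a mouse's cheek tumor have this fault: they also grip muscle, and report a lump where there is hardly any tumor.

My muscle would be NDH2, the yeast's other NADH:quinone enzyme. It would lift the drastic variants most, relative to their true rates, and I could list dead enzymes as working and piericidin-resistant.

NDH2 can come through both the nickel column and gel filtration, differently in each batch, so I cannot subtract a constant. I'll use 200 µM deamino-NADH, which it essentially leaves alone, with 200 µM decylubiquinone and 0.5 µg/mL enzyme. Each variant gets wells with and without 1 µM piericidin, plus NADH wells to reveal carryover. Inhibited wild type will define my deamino-NADH baseline, and I won't scale anything near it by complex I content.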